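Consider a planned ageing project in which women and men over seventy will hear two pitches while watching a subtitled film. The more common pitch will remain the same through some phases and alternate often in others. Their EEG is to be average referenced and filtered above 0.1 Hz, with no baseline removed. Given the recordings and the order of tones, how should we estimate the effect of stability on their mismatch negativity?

Start by admitting every tone preceded by at least two identical tones, and balance the trial types by history. If n(r) pitch changes follow runs of length r, retain n(r) repeats following that length, for each r of two or more.

The quantity wanted is I = (deviant − standard) in stable phases − (deviant − standard) in volatile phases. The overall mismatch pools the phases, whereas I rests on four separate averages. In healthy young men on one two-tone paradigm with this preprocessing, requiring five repetitions captures the pooled response but sometimes misses I. The balanced two-repetition rule detects it.

Why should that be? Averages of fewer trials are noisier, so scarcity plus remaining slow drift is the probable cause, though including short runs and different standards may also alter what is measured. The choice of analysis does not depend on settling this.

Since older adults lie beyond where the advantage is known, also compute I using five-repetition deviants and sixth-tone standards. Hold preprocessing constant, and judge the influence of labelling from the two estimates and their confidence intervals.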